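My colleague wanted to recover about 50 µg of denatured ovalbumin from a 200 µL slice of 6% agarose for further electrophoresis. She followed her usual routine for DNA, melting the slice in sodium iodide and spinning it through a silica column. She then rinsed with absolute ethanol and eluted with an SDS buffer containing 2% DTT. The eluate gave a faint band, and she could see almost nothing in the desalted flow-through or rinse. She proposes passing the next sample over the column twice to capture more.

The telling detail is that the protein first met DTT at elution, after it had been heated. With the flow-through and rinse almost empty, it is probably still on the silica, so loading twice will not help. Oxidation during melting may create crosslinked aggregates that resist elution. Whatever the mechanism, reductant helps greatly when present before heating and is insufficient afterward.

She should repeat the extraction this way.

1. Cover a new 200 µL slice with 2 mL of 7.5 M NaI and 800 µL of 3.75 M NaCl. The resulting 5 M iodide and 1 M chloride give good binding.
2. Confirm that the final agarose is no higher than 0.8%. Hers is 6% divided by 15, or 0.4%.
3. Dissolve 30 mg of fresh DTT in this 3 mL mixture, making 1%, before it goes near the heat block. This is the correction that matters most.
4. Lower the pH to just under 5. The gain is modest and mainly concerns proteins below about 25 kDa, so ovalbumin should depend on it little.
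5. Stop heating as soon as the slice disappears, and load the column over several spins.
6. Keep the absolute ethanol rinse, because 70% ethanol or water removes protein.
7. Release the protein with 0.1% SDS in 20 mM Tris at pH 8. Tris alone fails after this rinse.

The support for this procedure is thin enough that she should measure the improvement herself. She can process equal known loads with and without early DTT, then quantify matching proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE against serial dilutions of the input. Only protein in the flow-through would justify more salt or acid. If it is still missing from all fractions, she should check the DTT's freshness and the SDS elution, and consider another column brand.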